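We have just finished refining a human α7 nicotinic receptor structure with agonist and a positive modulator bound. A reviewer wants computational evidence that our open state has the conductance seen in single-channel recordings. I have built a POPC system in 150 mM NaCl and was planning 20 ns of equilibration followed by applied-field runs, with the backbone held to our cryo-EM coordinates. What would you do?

I would change the coordinates you hold it to. Your pore may be open while the lateral fenestrations supplying it are too tight. Preserving them could reduce inward current severalfold and make the receptor appear outwardly rectifying, and 20 ns is far too short for them to widen.

Start with 5 ns at 5 kcal/mol/Å², a 20 ns release and 25 ns of free equilibration. Continue into four independent 1 µs simulations with neither backbone restraints nor voltage, securing the ligands weakly at about 0.25 kcal/mol/Å².

From the stretch where domain RMSDs and opening radii are steady, choose two or more water-filled, open snapshots with ordinary fenestrations, blind to their currents. These become your new restraint targets, at 5 kcal/mol/Å². Your refined model serves as the control.

Give each system three or more 150 ns runs at 0, ±100 and ±250 mV, dividing voltage by box height to set the field. Obtain current from net charge over time, and show the reviewer both slopes and their ratio.

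Evidence for this fix is narrow. Some asymmetry may remain, and outward values may run high.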